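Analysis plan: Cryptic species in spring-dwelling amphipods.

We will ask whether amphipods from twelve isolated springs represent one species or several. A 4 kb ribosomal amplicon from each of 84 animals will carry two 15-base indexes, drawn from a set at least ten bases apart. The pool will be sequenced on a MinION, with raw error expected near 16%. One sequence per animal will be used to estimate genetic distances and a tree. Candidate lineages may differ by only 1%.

Reads will be assigned only when both indexes match within two edits. Allowing four can mix animals despite index spacing and consensus calling, lifting error from tenths of a percent to a couple of percent, enough to invent or obscure lineages. We will sequence for at least 100 filtered reads per animal. Those below 30 will be retried at three edits, then resequenced if still short. Because these limits depend on the pipeline, we will monitor unused index pairs and compare repeated subsamples with Sanger references to locate the accuracy plateau before estimating distances.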